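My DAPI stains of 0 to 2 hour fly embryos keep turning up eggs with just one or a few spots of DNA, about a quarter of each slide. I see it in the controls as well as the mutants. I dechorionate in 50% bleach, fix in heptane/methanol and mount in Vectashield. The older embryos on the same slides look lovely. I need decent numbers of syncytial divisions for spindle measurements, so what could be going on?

Those are most likely unfertilized eggs, whose meiotic products remain as one or a few DNA spots. Some will be normal embryos in their first cycles, which could account for much of that quarter in a collection starting at zero hours. Your lovely older embryos argue against a staining problem.

To tell them apart, collect for an hour, age the plate for two more, and stain. Young embryos will have moved on, so any remaining eggs with a few spots are unfertilized or arrested. Polar body rosettes near the surface with no nuclei deeper inside suggest no fertilization.

- If the class disappears, only your timing needs changing. Collect for an hour and age for another at 25°C to enrich for cycles 10 to 13, when spindles lie conveniently at the cortex.
- If it persists, use females aged 3 to 7 days, roughly as many young males, and two or three days together on yeast paste. Should that fail, try males from a vigorous wild-type stock. If that doesn't help and your controls and mutants share an inbred background, the mothers may be laying eggs that stall in the first cycle, which you can check by staining eggs from outcrossed females.

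Discard the first hour's plate each day, since females hold eggs that are older than you expect. Only a minority of embryos will be in metaphase, so pool several fixations in methanol at minus 20°C, and compare spindles within the same cycle.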